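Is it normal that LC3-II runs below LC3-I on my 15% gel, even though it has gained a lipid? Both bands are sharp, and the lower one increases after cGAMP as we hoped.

Yes, that's normal. The attached phosphatidylethanolamine adds little mass but makes LC3-II more hydrophobic, so it migrates faster, probably by binding more SDS. LC3-I usually runs at 16 to 18 kDa and LC3-II at 14 to 16 kDa, and a stronger lower band fits STING-induced lipidation.

Keep your gel conditions and quantify LC3-II against total protein or a loading control, since antibodies recognise the two forms unequally. If you later add bafilomycin to test flux, don't be surprised if the cGAMP response shrinks, because it also blocks the V-ATPase-dependent lipidation that STING drives.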